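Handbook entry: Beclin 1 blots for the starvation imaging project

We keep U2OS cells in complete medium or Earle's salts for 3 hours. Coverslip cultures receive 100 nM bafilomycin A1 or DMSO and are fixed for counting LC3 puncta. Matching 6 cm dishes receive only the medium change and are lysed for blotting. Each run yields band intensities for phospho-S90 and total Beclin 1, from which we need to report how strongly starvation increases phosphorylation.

The usual approach is to divide the starved signal by the fed signal, and it goes wrong when the lysates come from bafilomycin-treated cells. At 100 nM for 3 hours, the drug can raise S90 phosphorylation even in complete medium. N-acetylcysteine prevents that rise, which points to reactive oxygen species, although the evidence for this mechanism is thin. A treated fed sample can therefore inflate the denominator and understate the starvation response.

In this project, the drug goes only on the coverslips. The blotted dishes never receive it, so the usual comparison is correct.

1. Quantify phospho-S90 and total Beclin 1 from unsaturated exposures, subtracting local background. Saturation would flatten the difference between strong and weak bands.

2. For each dish, calculate P = phospho-S90 / total Beclin 1. This keeps a change in the amount of protein from being read as a change in its phosphorylation.

3. Divide P for the starved dish by P for the fed dish on the same membrane. Both are drug-free, so the quotient is the starvation effect and needs no correction.

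4. Check that the fed band is measurable. Baseline phosphorylation is low, and dividing by a value near background gives an unstable result. If the band cannot be quantified, describe the change without assigning a fold value.

5. Calculate the quotient separately for each independent run, and report the values with their spread. This shows how reproducible the response is.

6. Present the puncta counts alongside the blot results, stating which cultures received the inhibitor. Readers can then see that the signaling comparison used untreated cells.

There is no need to add an antioxidant control or shorten the incubation for these blots. Those measures address phosphorylation caused by bafilomycin, which cannot have occurred in these dishes.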